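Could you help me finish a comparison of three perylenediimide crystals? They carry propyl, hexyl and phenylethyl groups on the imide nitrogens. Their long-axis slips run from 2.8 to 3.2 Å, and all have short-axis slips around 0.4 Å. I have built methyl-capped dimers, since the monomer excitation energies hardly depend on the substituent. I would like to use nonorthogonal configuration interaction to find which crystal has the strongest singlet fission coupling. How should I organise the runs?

A quick ranking from those methyl models could put the wrong crystal first. At your slips, hydrogens further along the chain can sit over the neighbouring π core. They can raise or lower the coupling, sometimes about twofold, while barely touching excitation energies. Checking methyl against hydrogen would reveal nothing, because both lack the contact.

Start by viewing the untrimmed dimers and marking chain atoms near the partner's core. Cut beyond those atoms, leaving at least ethyl, and preserve the chain orientation, slips and spacing.

Next, generate the ground, excited singlet, triplet, cation and anion monomer states, starting with CASSCF(8,8). Mix both charge-transfer configurations into the singlet states and separately into the triplet pair. From the resulting Hamiltonian and overlap elements, calculate V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²), with i the singlet and f the pair. Do this for both bright and dark excitons.

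Ethyl has had little validation, so also run each complete substituent at one level you can afford. Lengthen any cap that misses its coupling at that level. Declare a winner only if its lead clearly exceeds the remaining mismatch.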